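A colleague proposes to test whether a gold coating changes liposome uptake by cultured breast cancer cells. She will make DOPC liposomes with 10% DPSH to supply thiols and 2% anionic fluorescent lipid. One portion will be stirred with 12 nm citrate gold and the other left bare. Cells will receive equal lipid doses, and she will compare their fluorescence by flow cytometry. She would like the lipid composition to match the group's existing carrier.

As written, both groups of cells would receive bare liposomes, with loose gold added in one. This formulation is negative, partly through DPSH's own phosphate, and it repels citrate gold. The membrane should be made positive for the mixing step.

The simplest way is to include 25% DOTAP by mass. However, that changes her carrier and leaves it cationic, which itself influences uptake. Temporary acidification suits her question better.

1. Prepare the original liposomes at 9 mg/mL in 10 mM Tris.
2. Add 1 M HCl until the measured zeta potential turns positive. This is the essential step. Acidify only the liposomes, because at this acidity (pH 2.3) gold aggregates when vesicles are absent.
3. For each 220 µL of gold at about 1 mM gold atoms, add 100 µL of liposomes, delivering 50 µL every 3 min.
4. Stir for 2 h, then dialyze against 1 L of 10 mM Tris overnight at 6 °C.
5. Take the bare liposomes through the same treatment without gold.
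6. Compare the product with each starting component by dynamic light scattering. The Z-average should rise by around 15–45 nm, polydispersity should be about 0.2 or less, and free gold should give no peak. Growth of the main peak is insufficient, as it also occurs in failed mixtures.
7. Confirm a plasmon red shift. The case for the acid route rests largely on scattering, so this independent check is worth having.
8. Measure final zeta potential and fluorescence per unit lipid before dosing, since gold can quench dyes.

If she wants to describe the coating as covalent, she also needs liposomes without DPSH treated identically. Sulfur probably anchors the gold, but acid might make it stick without any thiol.

She should keep her lipid composition, add the acidification and dialysis, and dose cells once the batch passes these checks.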